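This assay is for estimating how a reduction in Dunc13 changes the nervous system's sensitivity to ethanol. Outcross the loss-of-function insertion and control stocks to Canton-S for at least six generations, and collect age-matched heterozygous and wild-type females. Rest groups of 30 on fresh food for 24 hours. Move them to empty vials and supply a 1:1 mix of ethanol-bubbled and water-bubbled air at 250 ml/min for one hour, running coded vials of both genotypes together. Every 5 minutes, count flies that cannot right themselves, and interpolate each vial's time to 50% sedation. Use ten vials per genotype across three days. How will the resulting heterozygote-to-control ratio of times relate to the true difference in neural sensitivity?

If this assay misled despite clean controls, the first place to look would be the conversion of time into dose. Sedation time reflects both the internal ethanol level at which a fly fails and how quickly it gets there. If that level were approaching a plateau, a small threshold difference could produce a large time difference. Here, however, roughly half-saturated vapour would equilibrate with body water at molar concentrations, whereas flies become sedated at roughly tens to a hundred or so millimolar. Uptake should therefore remain close to linear. At 250 ml/min, the air in an ordinary vial is replaced in well under a minute, adding little lag to sedation times of tens of minutes. Metabolism and acute tolerance may bend the relationship somewhat, but should not reverse it.

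The genotypes could also absorb ethanol at different rates, which running vials together would not reveal. A 20% difference in time would require a comparable difference in net uptake. That is unlikely in outcrossed, age-matched females carrying one altered copy of a presynaptic release gene, unless they differ noticeably in size or activity. Measuring internal ethanol after a fixed exposure would check it directly.

Finally, Dunc13 lies on the fourth chromosome, which essentially does not recombine, so outcrossing leaves the insertion's original chromosome intact. That chromosome carries only about a hundred genes and little natural variation, and a passenger would need an appreciable effect in a single copy. This is a less likely cause than the insertion itself, although an independent allele or rescue would secure the attribution.

The ratio should therefore give the right direction and approximately the right size of the difference in sedation threshold. A ratio of 1.3 would mean that heterozygotes tolerate roughly 30% more internal ethanol before losing their righting reflex, and so are less sensitive. It estimates whole-animal neural sensitivity, including any tolerance developed during exposure, rather than the sensitivity of an individual synapse.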